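Can a healthy subject test as sick, or a sick one as healthy, with the instrument working perfectly? Bacterial material in the colon wall indicates gut leakage in rhesus macaques. Healthy African green monkeys can reach similar levels with an intact lining, possibly because their immune cells hold on to it, so the macaque threshold declares them diseased.

Dopamine transporter scans can err towards health. Scaling a small head to a standard template leaves its striatum oversized, so a fixed number of the brightest voxels samples only the core, and binding reads high. Each score rises with a trait that nobody meant to measure.

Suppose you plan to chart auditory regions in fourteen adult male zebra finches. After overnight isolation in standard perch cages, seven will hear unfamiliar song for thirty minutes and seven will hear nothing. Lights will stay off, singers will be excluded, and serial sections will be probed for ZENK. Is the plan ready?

These groups too may differ in a side trait that raises the score, making one look more responsive than it is. ZENK corresponds to the stain or scan, and movement to retention or small head size. Playback can make roughly half or more of the birds hop despite darkness, and hopping induces ZENK around the song nuclei, so your auditory map would take in movement areas.

Unlike head size, this trait is provoked by the treatment, and statistical adjustment works only if the groups overlap in movement. Revise the plan around measured stillness.

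1. Pilot under infrared video to find the fraction p staying awake, silent and still.
2. Test about 7/p birds per condition, allowing fourteen or more for playback.
3. Count hops, steps and wing movements blind, during the session and preceding hour.
4. Before viewing sections, set a cutoff from resting controls and apply it to both groups.
5. Report exclusions, process movers separately, and define auditory regions by comparing still birds only.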